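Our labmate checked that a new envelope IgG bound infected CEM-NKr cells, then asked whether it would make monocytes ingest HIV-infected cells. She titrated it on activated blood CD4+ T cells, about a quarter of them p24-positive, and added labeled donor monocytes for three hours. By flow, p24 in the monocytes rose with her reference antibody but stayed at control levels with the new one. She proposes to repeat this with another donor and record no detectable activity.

The cells offered to the monocytes were primary T cells, and CEM-NKr appeared only in the binding check. A flat curve is suspect when that line is the thing to be swallowed, probably because it is too large for a monocyte. Reports on this are mixed, so anyone using it that way should check it against primary targets. Her targets are already the smaller kind, and the reference antibody shows that uptake was measurable. Her reading is sound, and the repeat can follow the ordinary procedure.

1. She should again prepare negatively selected CD4+ cells, with 48 hours of phytohemagglutinin activation, for use three to four days after infection. Anything from 10–40% p24-positive among viable cells is acceptable.
2. Each well receives 30,000 targets and antibody at 0.05–1 µg/mL for 30 minutes at 37°C. The reference, a matched irrelevant IgG, and a no-antibody condition all belong on the plate.
3. The targets then spend three hours with 90,000 dye-labeled monocytes.
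4. After washing, she stains CD3 on the intact cells, and then fixes and permeabilizes them for p24 staining.
5. The no-antibody sample defines the p24 gate. Her result is the p24-positive percentage of dye-positive cells with the new IgG, less the corresponding percentage with irrelevant IgG.
6. Positive events should be free of surface CD3, showing that adherent targets are not supplying the signal. Imaging the reference wells can confirm that whole cells were taken in.

If the reference works again and the new IgG stays flat, she should report no detectable phagocytosis by monocytes for this virus strain and dose range. Binding alone does not guarantee that an antibody will trigger uptake, so her two observations are compatible. She has no reason to change targets.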